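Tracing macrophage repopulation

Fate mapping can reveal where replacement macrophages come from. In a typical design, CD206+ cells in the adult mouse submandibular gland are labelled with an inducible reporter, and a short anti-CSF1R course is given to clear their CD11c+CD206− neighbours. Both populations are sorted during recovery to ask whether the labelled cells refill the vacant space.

Finding few labelled descendants might suggest that CD206+ survivors contribute little, when the antibody may have left few survivors. Although CD206− depletion is pronounced, laboratories obtain anything from relative sparing to extensive loss of CD206+ cells.

Draft the animal budget expecting both populations to shrink. Then test the precise regimen against matched isotype controls, using three or four mice per group. At the end of dosing, count each subset per gland with cytometry beads and corroborate this in sections, since proportions can mask losses. Set the tracing cohort's size by whichever subset requires more animals.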